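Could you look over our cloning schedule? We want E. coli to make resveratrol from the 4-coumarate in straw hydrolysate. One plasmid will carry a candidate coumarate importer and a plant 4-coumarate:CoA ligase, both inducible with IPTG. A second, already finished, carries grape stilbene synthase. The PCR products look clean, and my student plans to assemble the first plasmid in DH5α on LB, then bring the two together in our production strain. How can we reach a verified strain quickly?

Add a copy of stilbene synthase to the first assembly. It makes the plasmid longer, but it may be what lets you recover it.

Your schedule assumes that the importer and ligase do nothing until you add IPTG and hydrolysate. However, promoters leak, and LB may contain aromatic acids that your ligase accepts. If DH5α cannot process the resulting thioesters, even slow activation could tie up its small supply of CoA. Correct transformants would then be the ones that fail to grow. The evidence is qualitative and comes only from benzoate, with the mechanism inferred, so treat this as a plausible precaution for coumarate.

1. Write down what each cell will contain at every stage, and flag uptake plus activation without CoA release. Your DH5α stage qualifies, because the synthase is still in another tube.
2. Check that the host can feed the consuming enzyme. Stilbene synthase releases CoA and needs malonyl-CoA, which E. coli makes. Sluggish turnover may be enough for trace substrate.
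3. Assemble all three genes together, or insert the synthase before joining the other two. Keep your finished second plasmid, as the duplicate gene need not be an obstacle.
4. If you also try the two-gene version and repeatedly get wrong clones, stop picking colonies and switch designs. Tighter repression and defined medium are sensible but unproven fallbacks. Better recovery on defined plates than on LB would support the explanation.
5. Sequence the plasmid and verify both activities, since losing either could also relieve the toxicity. Assay coumaroyl-CoA formation in extracts. Compare growth with an importer-free control over a range of coumarate concentrations, with and without IPTG. Extra sensitivity points to uptake, and sensitivity without IPTG points to leak.

I would worry less if your host proved able to consume the thioester, or your medium truly lacked ligase substrates.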